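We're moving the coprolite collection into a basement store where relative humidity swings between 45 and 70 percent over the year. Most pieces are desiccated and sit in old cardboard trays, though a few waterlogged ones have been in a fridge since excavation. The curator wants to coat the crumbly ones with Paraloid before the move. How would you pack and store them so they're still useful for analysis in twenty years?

I'd skip the Paraloid and use physical support inside airtight boxes. Resin never comes fully out of something so porous, and it and its solvent can compromise dating, lipid work and rehydration. If a piece must be consolidated for display, first set aside an untreated portion and record the treatment.

Nest each dry specimen in a cavity cut in polyethylene foam, lined with smooth Tyvek, inside its own rigid container. Avoid cotton wool, which snags. Move very crumbly pieces on their existing support, and keep all loose crumbs and original labels. Wear nitrile gloves, and photograph and weigh everything as you go.

Put the containers in gasketed polypropylene boxes with silica gel conditioned to about 35 to 40 percent relative humidity, allowing roughly 20 g per litre of box volume. Your summer peak risks mould, and repeated swings encourage cracking and salt damage. Add an indicator card readable from outside, and shelve the boxes at least 15 cm off the floor, away from pipes and exterior walls. Check quarterly at first, reconditioning the gel as it approaches 50 percent. If upkeep is likely to lapse, heat-sealed aluminium barrier bags hold their conditions much longer.

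The waterlogged pieces are more urgent, because microbes keep working in a fridge. Inspect them for mould, divide them into portions so that nothing needs thawing twice, then double bag and freeze at minus 20 °C, or minus 80 for DNA portions if available. Use an alarmed freezer without automatic defrost. Freezing can disrupt structure, so do any CT scanning or thin-section sampling first. Freeze-drying is a good alternative if freezer space is uncertain, but avoid air drying and biocides.

While everything is out, reserve a gram or two from the most valuable specimens, in sterile tubes for DNA and furnace-cleaned foil or glass for lipids. Future researchers can then sample without handling the originals.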